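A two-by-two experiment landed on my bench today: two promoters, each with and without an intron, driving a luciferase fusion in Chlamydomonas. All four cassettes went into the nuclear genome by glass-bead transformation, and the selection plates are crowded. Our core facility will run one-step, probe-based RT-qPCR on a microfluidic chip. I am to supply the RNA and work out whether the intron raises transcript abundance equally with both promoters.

Screen individual colonies for luciferase before sending any RNA. That has to be my first move, because resistant transformants are often mostly non-expressers, with anything from under 5% to about 80% expressing.

I can picture a pool's signal as f × m + b: the fraction expressing times their mean level, plus background. If b dominates, all four constructs look alike. The chip cannot undo that dilution, and neither can pooling more colonies. A sensitive luciferase assay suffers less.

1. I will pick about 160 colonies at random per construct into 200 µL TAP in 96-well plates and grow them for three days.
2. I will subtract the parent's luminescence, divide by chlorophyll fluorescence (440 nm excitation, 680 nm emission), and record the fraction above background.
3. If most clones of all four express, ordinary pools may do. If few express, I will keep the best five each. Finding five takes about 5/f colonies, so any shortfall means enlarging all four screens equally.
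4. I will expand them separately and retest, since expression can fade quickly.
5. I will combine equal cell numbers and prepare DNase-treated RNA. Each pool is one biological sample, so replicates will come from independent transformations.
6. I will take ΔCq as transgene Cq minus reference Cq, subtract the matching intronless construct's ΔCq, and calculate 2^(−ΔΔCq) for each promoter.
7. I will scrape together each construct's leftover colonies, grow them overnight and read luciferase.

My report will give the ratios as comparisons of top expressers, beside the fractions expressing and unselected activities. Clones making RNA without working enzyme will be missed.

Support for this precaution is limited and labs disagree, so 160 and five are provisional. I must verify that amplification stands well clear of parental and no-reverse-transcriptase controls, and that mRNA follows activity in the same cultures.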